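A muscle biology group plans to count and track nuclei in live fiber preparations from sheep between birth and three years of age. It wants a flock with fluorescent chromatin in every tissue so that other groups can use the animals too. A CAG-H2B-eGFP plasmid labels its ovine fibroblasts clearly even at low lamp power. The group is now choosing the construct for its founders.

Put the reporter under the control of one endogenous ACTB allele instead of CAG. The reasoning starts with the measurement: a nucleus is counted when its tagged histone outshines background, so surplus label adds no counts. It may add harm, however. In pigs, strong CAG-H2B-eGFP expression can bring severe neurodegeneration at three to five months after an uneventful birth. ACTB-driven expression gives about half the brightness and supports healthy breeding pigs. Dose is only the probable explanation, and its relevance to sheep needs checking.

Actin must remain intact, so target its 3′ untranslated region with Cas9, retaining the stop codon and polyadenylation signal. The reporter needs separate translation, so precede H2B-eGFP with an internal ribosome entry site. Transcription should come from ACTB alone, so use a promoterless, marker-free circular donor with sheep arms of about 1 kb and no added polyadenylation signal.

Sort cells, verify both junctions and a wild-type allele, and clone uniform colonies. Confirm labeling in frozen muscle, and follow founders' and lambs' gait into adulthood before building a heterozygous flock.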